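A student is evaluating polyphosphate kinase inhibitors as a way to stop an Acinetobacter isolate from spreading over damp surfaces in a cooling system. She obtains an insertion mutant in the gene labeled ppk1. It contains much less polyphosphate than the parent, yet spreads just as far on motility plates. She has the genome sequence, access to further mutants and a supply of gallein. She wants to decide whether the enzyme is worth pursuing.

Question 1. Does her result exclude the enzyme family?

No. It shows that one gene contributes to total polyphosphate, while another could control spreading. In A. baumannii, losing PPK1B depletes the polymer and spares motility, whereas losing PPK1A impairs motility with little change in the polymer.

Question 2. Which strains should she test next?

She should find every PPK1 and PPK2 by protein similarity and assay a mutant of each for both polymer and spreading, matching phase variant and passage. Mutants with normal polymer stay in the panel. If all single mutants spread normally, she needs combined mutants.

Question 3. How can she identify the copy an inhibitor acts through?

After verifying gallein against each purified isoform, she gives every strain vehicle or a dose that spares growth, then fits spreading = genotype + treatment + genotype × treatment, with Tukey comparisons. The relevant mutant should resemble the treated parent and decline no further, while remaining above the assay's floor. Published findings are mixed, so she should verify the assignment in her isolate by complementation.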